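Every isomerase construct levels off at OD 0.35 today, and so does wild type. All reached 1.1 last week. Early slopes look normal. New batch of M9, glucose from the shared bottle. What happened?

Your cultures most likely ran out of glucose. A normal early slope followed by the same low plateau in everything, wild type included, means that something in the medium was used up, so your constructs are probably fine. The shared bottle may be weaker than you assumed, or the wrong volume went in. You got about a third of last week's yield, so look for roughly a threefold shortfall.

The next candidate is too little ammonium chloride in the new M9, which should be 1 g/L final. After that come magnesium sulfate (1 to 2 mM, and easily missed because it goes in separately) and any amino acid or thiamine your host needs. Incorrect phosphate could also let the cultures acidify early. Glucose exhaustion usually gives an abrupt stop, whereas magnesium shortage or acid tends to bend the curve gradually.

You can find out today with the stalled cultures. Split one, or use replicate wells, and add 0.2% glucose from a different stock to the first, 1 g/L ammonium chloride to the second, 1 mM magnesium sulfate to the third, any required supplements to the fourth and nothing to the fifth. Whichever resumes growing within an hour or two identifies the shortage. Put a drop of spent medium on pH paper too. Fresh M9 should be near 7, and a reading below about 6 at this density points to the buffer, so check the phosphate weights against the hydrates on the jars.

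For the rerun, make your own filter-sterilised 20% glucose and use it at last week's concentration (usually 0.2 to 0.4%), remaking the salts if glucose wasn't the answer. If nothing restores growth, remake everything and include trace metals, since iron carried in as an impurity varies between batches. Grow wild type overnight to confirm that it reaches 1.1 before committing the whole set. Today's early growth rates are probably usable provisionally, but discard the final ODs.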